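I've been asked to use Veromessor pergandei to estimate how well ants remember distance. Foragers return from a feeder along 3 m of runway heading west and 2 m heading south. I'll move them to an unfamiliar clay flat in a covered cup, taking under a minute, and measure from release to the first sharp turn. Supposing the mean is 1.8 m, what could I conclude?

Forgetting in the cup seems unlikely with so brief a transfer. What bothers me more is using a turn to mean "finished" when the trip has two parts. Anything replaying such a trip may turn partway through, so the distance to that turn needn't represent the whole memory.

My 1.8 m might cover only the westward part. Dividing by five metres and announcing that ants retain about a third of their route would ignore anything they know about the southward part.

These ants can switch to the next leg without scent or known landmarks, probably by path integration, after only 40–80% of the way to the bend. My supposed mean is 60%, so on its own it establishes only a reorientation. I need bearings. I'll record five minutes per ant, divide tracks at turns above 60° held for 20 cm, and give the post-turn headings a Rayleigh test. Clustering around south would support continued retracing, however short the first run, while scatter would be consistent with search.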